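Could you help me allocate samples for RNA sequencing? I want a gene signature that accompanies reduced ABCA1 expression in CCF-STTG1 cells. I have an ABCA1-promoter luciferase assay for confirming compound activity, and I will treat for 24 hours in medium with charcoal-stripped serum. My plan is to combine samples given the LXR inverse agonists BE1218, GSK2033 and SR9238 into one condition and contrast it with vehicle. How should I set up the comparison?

Establish which way each compound moves ABCA1 before combining any samples. In your cells and medium, BE1218 partially activates the promoter reporter, while GSK2033 and SR9238 drive it below vehicle, despite their common scaffold and description. Your pooled condition could therefore blend opposing responses and blur the signature.

Run separate dose curves and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), with T0901317 as the reference agonist. Negative scores identify your candidates, and a positive plateau under 100 means partial agonism. TR-FRET offers supporting evidence, since BE1218 recruits the coactivator SRC1 to LXRβ and the other two do not.

Sequencing measures the native gene, which is not guaranteed to follow the reporter. Before making libraries, expose triplicate wells to vehicle, T0901317 and each working dose for 24 hours, then measure ABCA1 mRNA and viability. Require induction by T0901317 and healthy cells.

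Keep a separate set of libraries for each compound, and build the signature only from those that lower the transcript. Analyse any that raise it as a separate contrast.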